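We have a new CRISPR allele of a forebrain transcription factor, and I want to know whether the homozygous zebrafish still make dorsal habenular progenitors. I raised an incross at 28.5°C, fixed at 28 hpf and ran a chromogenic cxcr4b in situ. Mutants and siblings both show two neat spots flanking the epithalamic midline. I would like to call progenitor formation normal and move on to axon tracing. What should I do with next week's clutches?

Repeat cxcr4b at about 36 hpf, scoring the habenulae apart from the pineal, and keep some embryos for brn3a at 48 hpf. Your two spots are probably pineal projection neurons, which express cxcr4b and can remain when habenular progenitors never form. At 28 hpf, even wild-type habenulae show at most a few positive cells on the left.

1. Stage-match the genotypes, allowing extra time if mutants lag.
2. Combine fluorescent cxcr4b detection with HuC/D and a nuclear stain, and collect dorsal confocal sections.
3. Trace the pineal by anatomy, since HuC/D also labels habenular neurons. Score each flanking habenula, trusting an absence only if essentially all siblings are positive.
4. Score brn3a in the older batch, excluding the tectum.
5. Check that retinal cxcr4b and tectal brn3a stained in any negative embryo.

Losing both habenular markers would support an early progenitor defect, although separating failed specification from delay or death takes further work. Normal cxcr4b followed by reduced brn3a would suggest a later problem. For now, record progenitor formation as undetermined.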